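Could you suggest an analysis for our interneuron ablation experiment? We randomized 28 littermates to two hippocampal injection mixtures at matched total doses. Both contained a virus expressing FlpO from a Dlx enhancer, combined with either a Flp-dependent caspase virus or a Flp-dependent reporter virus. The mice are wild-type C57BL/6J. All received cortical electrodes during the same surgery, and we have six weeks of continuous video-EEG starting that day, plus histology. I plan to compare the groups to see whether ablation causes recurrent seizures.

Seizure counts like yours arise from whatever susceptibility the animals inherit, the injury of surgery, and the treatment itself. A group comparison isolates treatment when the first two are balanced.

That balance fails when a driver allele determines which mice lose cells. Vgat-FlpO knock-in heterozygotes can seize after injection and implantation alone, so they need unablated carrier controls and a pre-ablation baseline. Your mice are wild type, and both randomized groups received FlpO by virus. There is no insertion at Vgat to distinguish them, so go ahead with your comparison.

Have the recordings scored blind to treatment, and divide each mouse's seizure count by its usable recording days. Compare the groups with the mouse as the unit, for example by negative binomial regression with log recording time as an offset. If controls have no seizures, use a permutation test on the rates. Show each week separately to distinguish early seizures from lasting ones, and confirm cell loss in your sections. A persistent excess would support ablation as the cause of recurrent seizures.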